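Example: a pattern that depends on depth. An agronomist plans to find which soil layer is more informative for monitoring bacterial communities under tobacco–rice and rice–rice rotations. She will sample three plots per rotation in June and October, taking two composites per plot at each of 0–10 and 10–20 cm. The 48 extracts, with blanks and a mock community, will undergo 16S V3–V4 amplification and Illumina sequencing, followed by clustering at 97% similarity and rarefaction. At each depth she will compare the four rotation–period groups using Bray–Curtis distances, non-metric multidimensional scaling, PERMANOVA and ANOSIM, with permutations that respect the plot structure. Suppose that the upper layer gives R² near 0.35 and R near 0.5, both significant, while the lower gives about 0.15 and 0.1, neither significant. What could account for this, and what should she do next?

With four groups and 24 samples per depth, random labels give an R² of roughly 3/23, or 0.13, although plot structure shifts this somewhat. The lower layer is therefore near chance, whereas the upper shows substantial separation. This is plausible because the surface receives more residues and fertiliser and undergoes larger swings in temperature, moisture and oxygen.

Could unequal scatter among groups be imitating a change in composition? Both tests can respond to it, particularly ANOSIM. However, these groups are equal in size, which makes PERMANOVA fairly robust, and scatter alone would be unlikely to raise R² to 0.35. The ordination and a routine dispersion test can describe any unevenness, but a real compositional shift is the sensible reading.

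The upper layer is thus the more informative for these rotation–period differences, although weaker changes may exist below. She should concentrate monitoring at 0–10 cm, identify the taxa that shift, and estimate rotation, period and their interaction separately, keeping the plot as the unit of replication.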